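Dear colleague,

A gel lane containing no DNA can still glow just where genomic DNA runs. Some fluorescent nucleotide stocks carry impurities that migrate there, so anyone using them to label DNA breaks may credit the DNA with too much signal.

Similarly, a short chain extended with alternating neutral and charged units can leave an anion-exchange column together with its unextended parent, because the additions offset each other. In neither case does arriving together make two substances the same.

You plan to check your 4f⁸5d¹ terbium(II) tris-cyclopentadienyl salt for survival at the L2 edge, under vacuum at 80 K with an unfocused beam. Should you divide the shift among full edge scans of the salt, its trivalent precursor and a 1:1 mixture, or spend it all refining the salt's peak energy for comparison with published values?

Your two oxidation states may well arrive together too, with energy replacing distance or time. At L3, a 5d electron moves terbium's peak by an electronvolt at most, and I suspect L2 is no kinder. Even a beautifully measured peak could persuade you that good material had oxidized.

Take the first option, and compare identically smoothed second derivatives. At L3, the precursor shows a minimum 2–3 eV below its main peak, which weakens in the mixture and disappears in predominantly divalent material. That fingerprint is unvalidated at L2, so bracket your L2 scans with L3 scans of the same pellets. Rely on L2 alone only if it reproduces that three-way pattern.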